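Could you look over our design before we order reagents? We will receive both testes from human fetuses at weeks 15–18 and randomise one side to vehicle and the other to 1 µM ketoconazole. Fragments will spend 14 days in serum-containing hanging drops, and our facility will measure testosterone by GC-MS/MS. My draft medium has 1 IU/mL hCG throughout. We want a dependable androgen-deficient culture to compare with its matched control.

Keep the pairing, but take hCG out of the shared medium. Ketoconazole only partly blocks steroid synthesis at this dose, and stimulation may make up the shortfall. Neither matching sides nor changing instruments can reveal a deficiency that never developed.

Run both sides without hCG or LH, at 0.1% DMSO. Reserve a few fragments from the vehicle side for 1 IU/mL hCG as a separate responsiveness test. Collect the entire drop every 48 hours, combining each fragment's collections over the fortnight. Even at your ages, basal output should be sufficient, though you should confirm the facility's quantification limit.

Express suppression as 100 × (1 − treated/mean of the matched vehicle fragments), and test it with fetuses as the pairs. Anticipate a drop of about a third to just under half, and establish it before reading other endpoints.

Experience with hCG varies between laboratories, and nobody can promise that a lower dose is harmless. Check in your own tissue by crossing drug or vehicle with hCG or none. Retain hCG only if the drug still suppresses testosterone.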